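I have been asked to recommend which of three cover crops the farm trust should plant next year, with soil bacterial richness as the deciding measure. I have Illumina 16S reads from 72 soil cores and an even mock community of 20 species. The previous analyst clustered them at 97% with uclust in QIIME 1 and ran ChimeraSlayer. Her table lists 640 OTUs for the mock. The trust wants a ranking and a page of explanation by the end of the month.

Any ranking will inherit whatever turned 20 species into 640 OTUs. I could raise an abundance cutoff until 20 remain, but each mock member makes up about 5% of its community and survives harsh filtering. Soil is full of rare organisms that would disappear, possibly taking the crop differences with them.

I will remove PhiX and other non-16S reads before clustering, then drop OTUs with one or two reads overall and those below 0.005% of all reads. With crop labels hidden, I will count what each core retains at cutoffs on either side, going lower if credible, locally abundant OTUs vanish.

The mock will probably stay several-fold too rich, since uclust can leave hundreds of spurious OTUs. In that case I will check the extras for mosaics of the reference sequences, indicating missed chimeras, and for matches to the soil libraries, suggesting contamination. Then I will reprocess everything with UPARSE, which usually leaves far fewer.

After rarefying to equal depth, I will recommend a crop only if its lead holds across cutoffs.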